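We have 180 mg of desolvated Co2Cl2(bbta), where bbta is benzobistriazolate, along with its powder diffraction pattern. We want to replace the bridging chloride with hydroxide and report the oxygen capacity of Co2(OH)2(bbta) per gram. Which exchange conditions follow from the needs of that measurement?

Soak the powder three times in fresh 1 M aqueous ammonia, using 180 mL for 24 hours at room temperature each time.

The choice follows from how capacity is measured. The balance weighs every solid present, so a nonporous mass fraction w gives

q(measured) ≈ (1 − w) × q(pure).

We must therefore remove chloride while keeping w small. The published KOH route can deposit Co(OH)2, probably because concentrated hydroxide pulls cobalt from the linker. For 1 M ammonia,

[OH⁻] ≈ √(Kb × C) = √(1.8 × 10⁻⁵ × 1) ≈ 0.004 M.

That is over 200 times below 1 M KOH. Yet each bath holds 180 mmol of base against about 1 mmol of chloride, so consumed hydroxide is replaced, and changing the bath removes released chloride.

Afterward, soak in water for three days with daily changes, rinse with methanol, evacuate at 160 °C for 12 hours, and store under nitrogen. Results differ between laboratories, so measure residual chlorine and separately check purity by diffraction and CHN analysis.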